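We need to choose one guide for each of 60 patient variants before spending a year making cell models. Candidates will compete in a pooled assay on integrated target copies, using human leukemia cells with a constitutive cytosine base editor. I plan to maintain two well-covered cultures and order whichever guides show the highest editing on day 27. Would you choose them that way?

I would rank them earlier. These cultures lose average editing and replicate agreement from about three weeks after infection, even when well covered, so day 27 would rest your choices on less reproducible numbers.

Save pellets every three or four days and identify where editing and agreement are steady, normally days 10–17. Drop guides below 100 reads in any sample. Total each guide's reads over that window within each culture, check that the cultures agree, and combine them, omitting later harvests. For each variant, order the guide with the highest pooled fraction of the intended edit.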